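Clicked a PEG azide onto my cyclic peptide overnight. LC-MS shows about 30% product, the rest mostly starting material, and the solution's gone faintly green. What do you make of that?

The copper has probably oxidized and stalled the reaction. Green suggests Cu(II), meaning air has used up your ascorbate.

- Add 5 to 10 equivalents of fresh sodium ascorbate to an aliquot, cap under nitrogen, and check LC-MS after an hour. If conversion climbs, treat the rest.
- If not, the peptide may be binding copper, especially through histidine or cysteine. Clustered hydroxyls and amides may trap it too, even with amines protected. That's less certain, so check whether your peptide inhibits a simple alkyne's click. Add 1 to 2 equivalents of CuSO4 premixed with THPTA (1:5), plus more ascorbate.
- If it still stalls, suspect poor access or too little azide. Add 2 equivalents of azide and 30% DMSO, and warm to 40 °C.

Next time, use degassed buffer near pH 7, at least 1 mM peptide, and stop after 2 to 4 hours. If your peptide binds metals, include a ligand from the start. Check for +16 Da oxidation before rescuing this batch.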